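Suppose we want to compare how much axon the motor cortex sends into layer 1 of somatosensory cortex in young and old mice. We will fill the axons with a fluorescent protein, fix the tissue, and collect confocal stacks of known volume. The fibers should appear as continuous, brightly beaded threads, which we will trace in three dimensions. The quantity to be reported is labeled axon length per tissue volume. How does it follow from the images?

The fluorescent protein spreads through the cytoplasm, outlining both the beads and the shaft that joins them. Tracing turns each fiber into a series of points along its centerline.

Multiply the voxel coordinates by the voxel dimensions to put them in micrometers. Neighboring points are then separated by

d = √(Δx² + Δy² + Δz²).

Adding these distances over all branches gives total length, L = Σd. For a sampled volume V, length density is L / V.

Trouble would enter if we went on to treat the beads as synapses. Some beads have no synapse, and some synapses have no bead. The proportions vary from one laboratory's results to another's, so anyone estimating synapse number has to examine both errors in their own preparation.

Here, however, the reported quantity is length. Neither bead count nor synapse count appears in L / V, and a micrometer of axon contributes equally whether or not it contacts anything. Trace the fibers, calculate L / V for each mouse, and compare the two ages as planned.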